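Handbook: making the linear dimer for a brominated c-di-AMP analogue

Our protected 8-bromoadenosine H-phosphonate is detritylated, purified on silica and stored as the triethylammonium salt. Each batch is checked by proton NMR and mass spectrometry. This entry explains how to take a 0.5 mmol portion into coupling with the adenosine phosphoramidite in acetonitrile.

Treat the salt with dichloroacetic acid and pyridine, even though its trityl group is gone. Untreated salt may barely dissolve, which extra or different activator cannot fix.

1. Provided the protecting groups tolerate acid, stir for 10 minutes in 12 mL of dichloromethane containing 3% dichloroacetic acid and 10 equivalents of water, to improve later solubility.
2. Add 18 equivalents of pyridine, forming the probable activator.
3. Evaporate, then dry by three anhydrous acetonitrile co-evaporations. Avoid washing, which could remove that activator.
4. Confirm dissolution in acetonitrile, since supporting evidence is thin, then couple without added activator.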